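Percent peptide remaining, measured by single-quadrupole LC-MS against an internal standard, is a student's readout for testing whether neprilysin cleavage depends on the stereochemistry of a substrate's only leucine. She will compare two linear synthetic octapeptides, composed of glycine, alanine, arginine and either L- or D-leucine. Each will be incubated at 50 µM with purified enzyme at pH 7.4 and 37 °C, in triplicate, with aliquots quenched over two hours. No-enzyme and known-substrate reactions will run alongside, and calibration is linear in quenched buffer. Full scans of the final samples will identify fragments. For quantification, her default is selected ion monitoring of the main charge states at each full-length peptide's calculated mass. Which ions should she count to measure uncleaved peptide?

Selected ion monitoring counts whatever arrives at a chosen mass-to-charge ratio, so could a cleaved molecule still land in the parent's channel? These peptides are linear, so cutting any backbone bond gives two separate, shorter pieces. Even losing a terminal glycine removes 57 daltons, which a single quadrupole easily resolves at the charge states an octapeptide will carry.

A fragment with fewer charges could conceivably fall near a multiply charged parent. But it would need both the matching mass and the same retention time to enter the integrated peak, and her final full scans will already show which fragments are present. Fragmentation in the source could make intact peptide look like product, but those ions would elute with the parent and appear in the no-enzyme samples too.

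The L- and D-leucine versions have identical masses, which would matter if they shared a tube. Each has its own incubation, though, and percent remaining compares each with its own starting signal, so any difference in ionization efficiency cancels.

Could the signal fall while the peptide stays intact? Glycine, alanine, arginine and leucine offer no readily oxidized or deamidated side chains, so a mass shift over two hours at pH 7.4 is not a realistic concern. Sticking to the tube would show up without enzyme. Arginine will favor multiple protonation, but she is following the main charge states, and their proportions should hold under constant LC conditions. The internal standard and linear calibration in quenched buffer cover drift and saturation, while the known substrate distinguishes a resistant peptide from inactive enzyme.

That leaves the full-length signal as a sound measure of uncleaved peptide. She should count the main charge states at each full-length peptide's calculated mass, integrated at its retention time against the internal standard, just as she planned.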